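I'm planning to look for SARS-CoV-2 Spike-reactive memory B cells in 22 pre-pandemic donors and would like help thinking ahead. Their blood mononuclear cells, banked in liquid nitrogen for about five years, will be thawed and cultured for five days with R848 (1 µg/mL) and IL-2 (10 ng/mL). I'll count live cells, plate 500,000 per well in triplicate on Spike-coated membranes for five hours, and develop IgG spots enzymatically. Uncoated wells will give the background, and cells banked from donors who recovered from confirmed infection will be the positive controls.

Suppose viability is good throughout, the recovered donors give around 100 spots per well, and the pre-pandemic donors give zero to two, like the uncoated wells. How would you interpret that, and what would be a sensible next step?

I would read that as a real negative: these pre-pandemic donors have no detectable Spike-reactive IgG memory B cells in their blood. Any that exist are below roughly a few per 500,000 cultured cells, at least about fifty times rarer than in your recovered donors.

R848 and IL-2 drive memory B cells to become antibody-secreting cells regardless of their specificity, so Spike-reactive cells should reveal themselves if present in appreciable numbers. Around 100 spots in the recovered donors shows that the stimulation, coating and development all work, while zero to two spots, matching the uncoated wells, is simply background.

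You might wonder whether five years in storage could leave cells alive but unable to secrete antibody. To explain this result, storage would have to abolish nearly all the response in all 22 donors while leaving viability good. That is very unlikely. Chemistry essentially stops at liquid nitrogen temperatures, and the damage comes mainly from freezing and thawing, which your positive controls also went through. Even if those were banked for less time, the extra years should make little difference. You are also counting live cells after five days of culture, by which time badly injured cells would have died. A modest loss of function would not turn a substantial response into background.

The sensible next step is to ask whether these donors have memory to related viruses that simply fails to recognise SARS-CoV-2. Run the same assay with Spike from the seasonal coronaviruses OC43, HKU1, 229E and NL63, including total IgG wells so that you can express each response as a fraction of IgG-secreting cells. I would expect many donors to respond to at least one. That pattern would mean that they carry memory to common-cold coronaviruses, but that too little of it cross-reacts with SARS-CoV-2 Spike to register at this sensitivity.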